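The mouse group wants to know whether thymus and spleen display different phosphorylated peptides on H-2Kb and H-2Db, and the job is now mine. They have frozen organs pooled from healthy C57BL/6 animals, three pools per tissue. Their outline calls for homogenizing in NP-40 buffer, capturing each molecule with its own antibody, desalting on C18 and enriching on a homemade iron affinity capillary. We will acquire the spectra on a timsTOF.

Neither the species nor the ion mobility instrument changes the preparation problem. Polar class I peptides can run straight through C18, whereas NP-40 and polymers bind and follow the remaining peptides out. They suppress ionization at the source, before mobility separation can help. My main change is therefore to clean up by hydrophilic interaction chromatography (HILIC), which holds polar peptides while much of that contamination washes off.

These organs are also packed with nuclei, and co-purified DNA can stop a capillary. I'll homogenize in EDTA-free buffer containing 100 U/mL Benzonase and the 2 mM MgCl₂ it needs. Each antibody eluate will receive phosphopeptide standards before drying.

For each tip, I need 10 µL of polyhydroxyethyl aspartamide resin (12–20 µm, 200 Å) on a glass fiber plug, spun at 350 × g. I'll condition it with successive 100 µL rinses of 0.5% formic acid, binding solvent (90% acetonitrile, 20 mM ammonium formate, pH 3), 200 mM ammonium formate and water. Two equilibrations in binding solvent follow.

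Samples go into 10 µL of 200 mM ammonium formate, then get 90 µL acetonitrile before loading. I'll wash with 100 µL binding solvent and collect two 100 µL elutions in 50% acetonitrile/0.2% acetic acid. I mustn't substitute unbuffered formic acid, because it strips proteins off too. Checking a little eluate for polymer ladders, β2-microglobulin and peptide signal will tell me how much to enrich.

Carboxylates compete for iron, so I'll cap them. I'll dry the eluate, dry it twice from methanol, and give it two rounds of 80 µL anhydrous 3 M methanolic HCl in the fume hood, drying after each. Each round stops at 15 minutes to limit side products.

Finally, I'll redissolve in 50 µL of 1:1:1 methanol/acetonitrile/0.01% acetic acid, load Fe-NTA at 0.5 µL/min, and search with +14.0157 Da on Asp, Glu and C-termini. The standards will report losses and incomplete conversion.

The size of the benefit is poorly established, so spare spleen eluate should go half to HILIC and half to C18.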